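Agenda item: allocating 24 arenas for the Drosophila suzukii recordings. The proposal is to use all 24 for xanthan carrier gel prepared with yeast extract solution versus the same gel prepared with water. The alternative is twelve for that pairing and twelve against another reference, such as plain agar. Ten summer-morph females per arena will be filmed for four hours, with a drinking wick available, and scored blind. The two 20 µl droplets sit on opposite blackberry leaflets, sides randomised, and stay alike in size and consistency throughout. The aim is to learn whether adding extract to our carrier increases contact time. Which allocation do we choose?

The two droplets differ only in whether the xanthan was made up with yeast extract solution or water, which is exactly the difference the aim concerns. Plain agar would change the polymer, texture and water release together, so I need a reason to spend half the arenas on it.

The strongest reason would be a clear preference that meant something other than a response to extract. Thirsty flies might sit on whichever droplet stayed wetter, but they have a wick, and the droplets remain alike in size and consistency. That similarity also argues against flies simply being held longer by a stickier gel. A better leaflet or brighter side could attract them, but randomising sides turns that into noise, and blind scoring keeps expectations out of borderline contacts.

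Could xanthan itself be attractive or unpleasant? It could, but it is present on both sides. If it were so unpleasant that flies avoided both droplets, that would be a relevant finding about adding extract to this carrier. Agar might help in choosing a different carrier, though nobody is making that choice here. Similarly, summer-morph females may not represent winter morphs, which limits the scope of the conclusion equally under either allocation.

The likeliest disappointment I can see is an estimate too imprecise to use. Ten females sharing an arena can influence one another, and a few long visits can dominate total contact time, so the independent replicates are the arenas. Cutting those from 24 to twelve would increase the standard error of the relevant comparison by about 40%. The agar arenas would not recover that precision, because they estimate a different contrast. Yeast odour spreading through an arena might also soften the preference, although tasting still requires contact with the droplet, and a smaller effect would only make replication more valuable.

I find no competing explanation that the second reference is needed to remove. Use all 24 arenas for xanthan with yeast extract versus xanthan with water, as proposed.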